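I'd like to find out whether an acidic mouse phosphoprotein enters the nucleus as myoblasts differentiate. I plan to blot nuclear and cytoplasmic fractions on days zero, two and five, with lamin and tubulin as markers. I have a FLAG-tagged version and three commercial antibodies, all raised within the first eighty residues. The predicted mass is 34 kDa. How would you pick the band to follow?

Your three antibodies all depend on one short stretch of protein. Whenever tests start from the same material, a flaw in it reaches them all, and their unanimity means less than it seems. People classifying freshwater bacteria meet this when several tree-building methods return the same wrong genus, because each was given the same misaligned sequences.

Those eighty residues are your alignment. If an abundant protein resembles them, all three antibodies could report it, and you would chart its location instead of your target's. Clean fractions wouldn't reveal the mistake.

Shared cross-reaction is the probable reason that suppliers can agree on a strong but wrong band. Matching the FLAG version won't protect you, since that tag can slow a protein more than its mass suggests. Yours may be a weaker band further down, though being lower proves nothing.

Before fractionating, compare untagged, tagged and empty-vector transfections to find the untagged position. Buy one C-terminal antibody. Knock the target down, confirm substantial depletion yourself, and probe equal loads with every antibody, scoring each band separately. Follow the band at the untagged position that weakens with all of them.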